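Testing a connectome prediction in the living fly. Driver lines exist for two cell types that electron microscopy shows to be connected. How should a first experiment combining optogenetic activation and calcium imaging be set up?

Express CsChrimson in the presynaptic type and GCaMP7s or 8m in the postsynaptic type, using GAL4 for one and LexA for the other. Confirm that the drivers don't overlap, since Chrimson in the imaged cells would mimic a connection. Check the predicted transmitter too. Acetylcholine should raise calcium, whereas GABA and often glutamate inhibit, which may only show when the target is already active.

Feed adults 0.2 to 0.5 mM all-trans-retinal for two to three days in the dark. Image head-fixed flies under oxygenated saline at about 920 nm and 5 to 10 frames per second or faster, aiming at the neurites where the connectome places the synapses. Keep power low, around 10 to 15 mW at the sample, because the imaging laser can activate Chrimson.

Stimulate with a 620 to 660 nm LED, starting with one-second trains of 5 to 10 ms pulses at 20 to 40 Hz. Try several intensities from about 0.05 to 1 mW/mm², with five repeats each in random order, 30 to 60 seconds apart. Filter the LED and check a background region for light leaking into the detector. Aim for six to ten flies per group and treat the fly as the replicate.

The essential control is the same retinal-fed genotype without the presynaptic driver, which catches both leaky Chrimson expression and visual responses to red light. Siblings without retinal are a useful addition, though they can retain some activation.

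If nothing happens, express GCaMP alongside Chrimson in the presynaptic cells to confirm that they activate, and check that the target responds to a sensory stimulus or high potassium. For a suspected inhibitory connection, pair the light with a stimulus that drives the target and look for a smaller response.

If an excitatory connection stays silent, inhibition from other neurons may be masking it. As a starting point, block that for 15 minutes with 150 to 300 µM picrotoxin plus 50 µM CGP54626, then image the dendrites again in the drugs. This releases spontaneous activity, so accept only stimulus-locked responses absent from drug-treated controls. Report the drug-free result too, and treat continued silence as inconclusive.

A positive result shows functional coupling. To argue that it is direct, follow up in 1 µM TTX. Persistence supports a monosynaptic connection, although loss doesn't exclude one.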